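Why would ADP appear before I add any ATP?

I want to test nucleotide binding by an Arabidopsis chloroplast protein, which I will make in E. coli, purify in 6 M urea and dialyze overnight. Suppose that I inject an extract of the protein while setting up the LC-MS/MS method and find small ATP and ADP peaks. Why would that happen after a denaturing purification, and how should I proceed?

Such traces do occur with refolded Synechocystis PspA. Host nucleotide surviving purification is one untested explanation, with instrument carryover and extraction contamination as alternatives.

An ATP-only blank cannot reveal what accompanies your protein. Using fresh reagents, extract two amounts of untreated protein in replicate, plus buffer alone. Inject them after a clean solvent blank, before any standards. Peaks that exceed the blanks and increase with protein put nucleotide in the preparation, whatever its source, so measure and account for it in each batch. If the blanks have peaks, clean up the assay and rerun.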